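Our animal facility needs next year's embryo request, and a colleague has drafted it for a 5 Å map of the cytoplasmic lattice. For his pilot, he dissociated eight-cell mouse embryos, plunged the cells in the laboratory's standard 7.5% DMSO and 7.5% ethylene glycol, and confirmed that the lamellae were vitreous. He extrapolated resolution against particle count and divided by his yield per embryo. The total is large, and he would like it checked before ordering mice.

The estimate rests on a pilot frozen in about three times the necessary cryoprotectant. His dose suits whole embryos. In single blastomeres it sacrifices contrast and alignment accuracy without any warning from the ice, so the request is probably inflated.

He should repeat the pilot, incubating dissociated cells in KSOM with 1.75% of each agent for 3 minutes and then 2.33% for 3 minutes. Stopping at 1.75% leaves vitrification incomplete. He should space the cells apart on gold grids, blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane, ideally within ten minutes of starting dissociation. Trying doses on either side will confirm the lowest reliable one on his freezer.

Next, he should refine particle subsets and fit 1/d² against ln N, where d is resolution and N is particle count. The slope equals 2/B. If N₀ particles give resolution d₀ in Å, the target requires

N = N₀ × exp[(B/2) × (1/25 − 1/d₀²)].

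Dividing N by usable particles per embryo gives the request. The saving from dose alone is unknown, so he must measure B afresh before ordering.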